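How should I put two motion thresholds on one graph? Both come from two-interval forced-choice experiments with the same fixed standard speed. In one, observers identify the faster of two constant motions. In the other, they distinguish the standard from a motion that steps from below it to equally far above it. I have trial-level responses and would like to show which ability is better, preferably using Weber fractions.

**Best answer:** Plot (v_end − V)/V for the step task and (v_test − V)/V for the other, where V is your standard. Take both at the same percent correct.

Both expressions measure a difference between intervals. That matters because observers can simply choose the interval that ends faster, using a gap only half the size of your step. Plotting the complete step makes equally sensitive observers appear twice as bad, or about 1.4 times if they compare within-interval changes. A starting-speed denominator inflates it again. Report the complete step separately, but don't infer poorer sensitivity from it alone.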